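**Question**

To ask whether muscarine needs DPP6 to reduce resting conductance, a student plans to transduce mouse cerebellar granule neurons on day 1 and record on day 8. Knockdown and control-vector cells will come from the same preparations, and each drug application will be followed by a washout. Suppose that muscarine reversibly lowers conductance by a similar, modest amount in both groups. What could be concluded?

**Model answer**

Rundown during recording would not explain the fall, because it reverses on washout.

The weakness is that independence would be inferred from a single early sample. Wherever an effect builds slowly, its beginning can be mistaken for its full extent. In Bacillus subtilis, one energy stressor triggers a stress response in minutes while another takes hours, so the first one's timetable misses most of the second one's action.

Here the slow quantity is the difference made by losing DPP6. Day 8 is likely to understate it, and the student might wrongly decide that muscarine acts independently of DPP6. The result would describe young cultures only.

These neurons stabilise electrically at about two weeks, when knockdown affects resting conductance much more. Maturation is the probable reason, although longer hairpin exposure may contribute. Controls of equal age cannot reveal a difference that has yet to emerge. The student should repeat the test at days 14–18, once controls fire repetitively and show no daily trend in resting potential or input resistance. An effective knockdown should then remove the muscarine-sensitive conductance.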